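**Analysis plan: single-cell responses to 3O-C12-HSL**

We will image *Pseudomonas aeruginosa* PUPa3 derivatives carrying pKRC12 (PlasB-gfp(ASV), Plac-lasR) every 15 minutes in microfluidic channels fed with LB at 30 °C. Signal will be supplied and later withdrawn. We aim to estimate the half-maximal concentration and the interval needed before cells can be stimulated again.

**Host.** Primary estimates will come from ΔlasI cells retaining chromosomal lasR. Although the plasmid encodes the receptor, it provides no detectable LasR function in PUPa3. Because laboratories' findings are mixed, we will check our plasmid by following fluorescence and growth in ΔlasI and lasR-deleted hosts for eight hours, with signal or solvent. Deletion data will qualify only if complementation is demonstrated.

**Concentration.** A pilot will cover 1 nM to 10 µM in half-log steps, extending upward if necessary. We will fit a midpoint only after confirming a plateau and adding doses in the steep region, since sensitivity transfers poorly between setups.

**Scoring.** We will report intensity, fraction above a fixed ON threshold, and division time through eight hours. Low doses cross the threshold later, so early scoring would understate sensitivity.

**Recovery.** Low-dose and high-dose channels will receive signal-free LB until they match solvent controls. Fluorescence persists for hours, longer after strong induction, and how much of that reflects GFP stability is unsettled. We will therefore set the restimulation interval from observed recovery at each dose instead of calculating it from a half-life.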